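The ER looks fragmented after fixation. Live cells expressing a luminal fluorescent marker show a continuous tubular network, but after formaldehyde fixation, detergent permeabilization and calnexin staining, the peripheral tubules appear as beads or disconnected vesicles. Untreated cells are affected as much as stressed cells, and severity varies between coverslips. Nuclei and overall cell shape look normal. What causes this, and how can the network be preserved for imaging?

This is almost certainly a fixation artifact. Formaldehyde crosslinks slowly, giving thin ER tubules time to bead and vesiculate, and adding glutaraldehyde is the usual cure. Use fresh 3% methanol-free formaldehyde with 0.1% EM-grade glutaraldehyde in PBS or PHEM, warmed to 37°C, for 10 to 15 minutes. Rinse, quench autofluorescence with freshly dissolved sodium borohydride at 1 mg/mL in PBS for about seven minutes, and wash three times.

The variation between coverslips suggests that handling contributes too. Cooling, osmotic changes and brief drying all disturb the ER, so skip the PBS rinse before fixation, take out only a few coverslips at a time, and add fixative immediately as you remove the medium from each well.

Detergent is the other likely contributor, since it extracts membranes and can leave calnexin patchy. Limit Triton X-100 to 0.1% for three to five minutes, or use 0.05 to 0.1% saponin throughout blocking and antibody incubations. Check where your antibody binds, as the cytosolic tail is easier to reach with gentle permeabilization than the luminal domain.

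To find the damaging step quickly, follow your luminal marker in one field while live, after fixation and after permeabilization, comparing the old and new fixatives. Beading before detergent implicates fixation, while breakup afterward points to extraction. If the marker stays continuous but calnexin looks dotted, the network is intact and labeling is sparse, so try more primary or an overnight incubation. Calnexin also tends to look brighter in sheets, and reticulon 4 is often a better stain for peripheral tubules.

If glutaraldehyde masks the epitope, reduce it to 0.05%, or image the fixed fluorescent marker directly without permeabilizing. Once untreated cells match their live appearance, fix all conditions identically and confirm any stress phenotype in live cells, because stressed ER may respond differently to fixation.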